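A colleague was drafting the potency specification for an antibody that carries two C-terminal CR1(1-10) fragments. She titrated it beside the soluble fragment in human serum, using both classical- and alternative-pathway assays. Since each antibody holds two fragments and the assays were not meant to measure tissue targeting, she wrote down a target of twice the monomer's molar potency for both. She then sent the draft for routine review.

Split the specification by pathway before approving it. For each, divide the monomer's molar IC50 by the fusion's, using the same plate. Her target of two suits the classical assay, but the alternative ratio should be roughly 6 to 12. The likely reason is that tethered fragments grip adjacent C3b molecules, which requires no tissue targeting. Her draft could therefore fail good lots and pass clipped ones. Use provisional limits of 1-3 for classical and 4-15 for alternative, then refine them with verified lots. An alternative ratio near two calls for a clipping check.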